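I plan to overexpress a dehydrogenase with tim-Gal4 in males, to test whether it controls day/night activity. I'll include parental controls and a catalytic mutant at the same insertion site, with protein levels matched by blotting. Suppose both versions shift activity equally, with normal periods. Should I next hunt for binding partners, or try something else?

Unequal expression would be the first suspect, but your blots will cover that.

Both versions, however, add material that the controls lack, and presence alone can have effects. In test-tube reactions with truncated HUWE1 ligase, a carrier protein unable to carry ubiquitin can still promote product, so omitting it wrongly suggests chemistry. Your mutant tests chemistry, but leaves residual activity, binding and the sheer burden of expression tangled together. You could chase partners for a function that doesn't exist.

With tim-Gal4, even unrelated proteins can shift day/night activity without disturbing period or rhythm strength, and parental controls cannot expose this. So next cross the driver to UAS-lacZ and UAS-luciferase, matching background, copy number and site. Record all nine genotypes, including every parental control, with about 32 flies each. Pursue the enzyme only if it differs from both unrelated proteins and its parents. If they reproduce the shift, report no evidence of a specific effect.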